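When two things push on one score, a group can stand out because of the one you never meant to measure.

In brain imaging, a filter that respects anatomical boundaries blends fewer voxels than an ordinary filter of equal width. If the accuracy measure punishes blending, that filter comes first merely for being gentler, and we applaud its knowledge of anatomy.

In ecology, merged vegetation maps give low scores for a habitat wherever their sources conflict. A plant recorded in such places appears to avoid almost every habitat, when the numbers may only reflect uncertain mapping. Both rankings invite a story about the wrong quantity.

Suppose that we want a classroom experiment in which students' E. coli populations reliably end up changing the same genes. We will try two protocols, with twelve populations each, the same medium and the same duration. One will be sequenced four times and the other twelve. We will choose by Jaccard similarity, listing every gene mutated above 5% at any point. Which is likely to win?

Looking more often gathers more passing events, and these count against agreement. Our version of extra blending, or conflicting maps, is the mutation caught in one sample of one population. It joins the union but never the intersection. Other things being equal, I'd suspect the four-sample protocol will win, and we might reject an equally dependable experiment.

A frequency threshold lets brief excursions through, and correcting for chance hardly touches the dilution. First restrict both protocols to matching sampling times, so that mutations have equal opportunities to recur. Count each mutation's detections, then form gene lists with and without those seen once. Show both comparisons, and choose on the persistent lists, remembering that sparse sampling can miss real adaptation.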